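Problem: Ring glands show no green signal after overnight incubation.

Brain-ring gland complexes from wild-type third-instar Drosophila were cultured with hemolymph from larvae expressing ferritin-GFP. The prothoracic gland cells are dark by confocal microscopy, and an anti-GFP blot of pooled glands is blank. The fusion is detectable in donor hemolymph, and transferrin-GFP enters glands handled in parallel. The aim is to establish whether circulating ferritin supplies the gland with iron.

The usual response is to amplify with antibodies, but this helps only if the signal is merely faint. It may be, since ferritin carries about a thousandfold fewer tags per iron atom than transferrin. However, surface GFP could also prevent binding. Neither cause is proven, so record the blank as inconclusive.

Remedy: Replace wild-type recipients with gland-specific AGBE knockdowns, which are starved of usable iron yet traffic normally. Incubate them for 24–48 hours in Schneider's medium with hemolymph from iron-supplemented or chelator-fed larvae. Iron has arrived when red fluorescence under ultraviolet light and Alas mRNA both decline against medium alone. Use fat body co-culture as the positive control and Evi5-deficient glands as recipients that should resist rescue.

Interpretation: Favor ferritin only when the effect needs supplemented donors, remains after validated transferrin-1 knockdown in those donors, and is not mimicked by ferric ammonium citrate. Other carriers remain possible, so follow up by injecting purified loaded ferritin against empty, denatured, free-iron and buffer controls. Rescue does not demonstrate endocytosis.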